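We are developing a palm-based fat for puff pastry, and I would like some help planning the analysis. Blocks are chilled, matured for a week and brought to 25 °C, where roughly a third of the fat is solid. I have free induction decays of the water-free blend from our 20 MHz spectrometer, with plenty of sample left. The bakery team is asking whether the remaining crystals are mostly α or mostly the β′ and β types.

The customary fit uses one Gaussian, one damped sinc and one liquid term, but it can report mostly α in a softened fat containing almost none. The Gaussian apparently compensates for the sinc's poor description of stable crystals.

Remeasure several tubes, following 100 µs of FID with CPMG echoes until the oil signal has decayed. Fit everything together by non-negative least squares, varying only amplitudes.

Keep α narrow, with 20 curves exp[−½(t/T)²] at equal steps from 11 to 13 µs. Describe β/β′ with 40 curves exp[−½(Bt)²]·sin(At)/(At), stepping A evenly from 0.145 to 0.190 rad/µs. Fix B at the value that best fits a well-tempered sample, probably 0.060–0.067 µs⁻¹. Add three banks of 100 logarithmically spaced exponentials: 17–45 µs also counts as β/β′, 50 µs–2 ms as semisolid, and 2 ms–1.2 s as liquid. Divide each class's sum by the grand total.

Tell the bakers that these are rough proportions, with β′ and β combined. The windows were developed for cocoa butter, so check your palm blend by X-ray diffraction.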